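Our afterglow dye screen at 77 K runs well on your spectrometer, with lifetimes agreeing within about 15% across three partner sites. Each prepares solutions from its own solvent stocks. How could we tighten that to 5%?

I'd first circulate one sealed reference sample, with each site also preparing the same dye locally and measuring both over three freezes. Agreement within 15% is respectable, and this shows where the remainder arises.

- If only the local preparations disagree, share one solvent lot and standardize drying, degassing and concentration (around 10 micromolar). Match isotopic grade too, since deuteration can lengthen lifetimes.
- If the reference disagrees, refit everyone's raw traces with one script and fitting window. Then match excitation duration and intensity, and check detector linearity.
- If repeat freezes scatter, standardize cooling and immersion depth, and reject cloudy glasses.

Everywhere, record for at least five lifetimes and take backgrounds after the afterglow has gone. Reaching 5% is realistic for single exponentials, but harder for multiexponential decays.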